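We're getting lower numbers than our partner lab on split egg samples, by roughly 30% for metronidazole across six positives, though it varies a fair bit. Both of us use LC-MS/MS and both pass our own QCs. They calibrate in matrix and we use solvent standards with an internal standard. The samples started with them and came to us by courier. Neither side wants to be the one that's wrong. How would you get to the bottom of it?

My first suspect is your calibration, particularly if the internal standard isn't isotopically labelled metronidazole. An analogue eluting elsewhere won't correct for ion suppression, which varies between eggs and could give just this sort of low, scattered result. The fix is to add labelled metronidazole before extraction and calibrate in matrix. If you already use it that way, solvent calibration should be fine, and I'd look first at the samples.

Metronidazole declines in egg even in the fridge, so a couple of extra weeks there might account for your gap, though the rate is uncertain. Neither fresh QCs nor an internal standard added at extraction would reveal that. The samples could also have lost analyte through warmth or light, or been split unevenly, since yolk and albumen can carry different concentrations. Compare analysis dates and storage records to see whether longer waits match bigger gaps. In future, homogenise thoroughly before splitting, freeze at -20 °C straight away and ship in the dark on dry ice. The other candidate is a stock solution error at either lab, which QCs made from the same stock would never reveal. That gives a fairly constant bias, so it wouldn't explain the scatter alone.

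The quickest check is to spike a few of the disputed samples before extraction at two or three times their measured level, and run them alongside unspiked portions. If you recover only about 70% of the addition, your method is reading low. Swap stock solutions too, and compare them in one run, expecting agreement within about 5%.

If both checks pass, send some of your remaining portions back frozen for them to run beside their retained ones. Low results on the returned portions only point to transport, storage or splitting. If both now read low, suspect storage losses in both sets. If both still read high, examine their calibration. For example, standards spiked into blank extract can overcorrect if that blank suppresses more than the samples do, and you should check that you both treat recovery correction the same way.

Should that leave it unresolved, both labs can analyse a blind reference or leftover proficiency test material, or involve a third lab. Agree the plan and acceptable difference beforehand, and present it as a joint method comparison, since some disagreement between labs is normal at trace levels.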